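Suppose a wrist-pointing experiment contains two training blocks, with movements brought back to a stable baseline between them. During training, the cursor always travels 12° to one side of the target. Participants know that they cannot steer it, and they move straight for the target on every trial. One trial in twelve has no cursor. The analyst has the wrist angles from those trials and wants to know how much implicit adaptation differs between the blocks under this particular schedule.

Let I be implicit adaptation and A the deliberate aiming offset during training. If a fraction λ of that offset survives on a cursorless trial, its baseline-corrected angle is, apart from noise,

P = I + λA.

Subtracting the first block from the second gives

P₂ − P₁ = (I₂ − I₁) + λ(A₂ − A₁).

With a steerable, rotated cursor, people retrieve their earlier solution, so A₂ initially exceeds A₁. The last term can then create false implicit savings.

Here the cursor cannot be steered and the intended direction is always the target. Thus A₁ = A₂ = 0, and whatever λ might be,

P₂ − P₁ = I₂ − I₁.

The plain subtraction is therefore valid. Average each person's cursorless trials within matching, predefined windows, subtract, and apply a two-sided paired test with a confidence interval.

This estimates the change under the schedule used, as requested. Attributing a decrease specifically to earlier training would be a further question, requiring a first-exposure control with equal true-feedback practice, because washout feedback also reduces adaptation.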